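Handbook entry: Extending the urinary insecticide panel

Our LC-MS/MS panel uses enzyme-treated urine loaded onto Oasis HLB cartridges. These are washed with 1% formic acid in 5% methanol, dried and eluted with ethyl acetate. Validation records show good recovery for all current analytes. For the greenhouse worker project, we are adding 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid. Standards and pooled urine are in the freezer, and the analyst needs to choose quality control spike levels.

Compare sorbents before choosing any levels. Under these conditions, HLB can lose about nine tenths of the phenolic acid while the established analytes recover fully. Bond Elut Plexa can recover essentially all of that acid, yet lose most of the polar neutral 5-hydroxy-imidacloprid. These expectations rest on limited evidence, so measure them here.

1. **Run the whole panel on at least two sorbent chemistries.** For each, prepare pooled urine blanks, three aliquots spiked before extraction and three spiked afterwards. Every analyte is included because a change that rescues one may sacrifice another.

2. **Calculate recovery as 100 × pre-extraction spike area / post-extraction spike area.** Both contain the same matrix, so ion suppression cancels. Use a labeled analog if the pool already contains the compound. Investigate values far above 100% for interference.

3. **Find any missing analyte.** Analyze the load effluent, the wash and a second elution with methanol or ammoniated methanol. Analyte in the first two means poor retention, while analyte in the last means incomplete elution. These need different remedies.

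4. **Change the sorbent or test another eluent when losses are large.** A higher spike does nothing for a worker's sample. HLB may still be suitable with a methanolic or basic eluent. If nothing suits the whole panel, favor the analytes needing the most sensitivity and give poorly recovered ones their own labeled standards.

5. **Increase the wash methanol five percentage points at a time.** Stronger washes can give cleaner extracts, but stop before any analyte drops. Weak bases can be lost within a single step.

6. **Check low-level precision and matrix effects, then set the spikes.** Measure the matrix factor, post-extraction spike area / solvent standard area, in dilute and concentrated urines. Base the levels on fractional recovery × matrix factor, because even a fully recovered analyte can lose most of its signal in a concentrated extract.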